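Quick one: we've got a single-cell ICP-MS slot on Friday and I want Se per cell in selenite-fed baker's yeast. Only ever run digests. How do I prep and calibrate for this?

Run washed, intact cells at about 100,000 per mL, calibrate with dissolved Se, and measure transport efficiency to convert each pulse into mass. Ask the facility now for a single-cell nebulizer and spray chamber, a gold nanoparticle standard and hydrogen or oxygen cell gas.

Harvest on Friday if you can, spinning at about 2,000 × g for five minutes and washing three times in ultrapure water. Yeast tolerates this well, so skip PBS, which adds salt, and fixation, which can leach Se. Vortex, pass through a 20 to 40 µm strainer and count on a hemocytometer. Note the proportion of buds and clumps, since attached cells register as one event. Dilute just before running and remix each time. Bring unfed yeast and a filtrate of your final suspension to establish false events and dissolved background.

Measure one isotope, either Se-78 with hydrogen or Se-80 shifted to mass 96 with oxygen on a triple quadrupole. Start with a 100 µs dwell and the introduction system's recommended flow, often 10 to 20 µL/min, and collect at least 1,000 events. A further twofold dilution should halve the event rate without changing pulse size.

Calibrate with a blank and roughly 0.5 to 20 µg/L Se in the same diluent, and check the flow by weighing. Get transport efficiency from 50 or 60 nm gold particles plus dissolved gold standards. Concentration multiplied by flow, dwell time and efficiency gives the Se mass per dwell, and hence counts per femtogram for your integrated, background-subtracted pulses. Cells often travel less efficiently than solution, so don't use cell recovery for this conversion.

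Save a counted aliquot of the washed cells for your usual digest, as its mean Se per cell is your best cross-check and your fallback. Ideally, digest some before Friday too. Detection limits are often around a few tenths of a femtogram to a few femtograms, and if your mean is near that, you'll miss low-Se cells and overestimate the average.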